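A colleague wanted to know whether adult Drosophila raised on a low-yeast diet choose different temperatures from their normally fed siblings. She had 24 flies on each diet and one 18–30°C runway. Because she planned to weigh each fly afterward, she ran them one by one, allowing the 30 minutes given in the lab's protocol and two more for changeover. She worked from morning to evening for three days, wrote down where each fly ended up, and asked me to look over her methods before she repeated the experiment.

My main suggestion is to read each fly at three minutes. The half-hour wait comes from assays on groups. A lone fly settles in about three minutes, so one temperature reading at its resting place gives much the same answer as a far longer wait.

The waiting also affected her data. Flies prefer warmer temperatures as the light period advances, so her all-day sessions mixed time of day into the measurement. That adds scatter, and it biases the comparison if one diet tended to go later.

With the same changeover, each fly would take five minutes, and 120 ÷ 5 = 24 flies would fit into two hours. She should alternate diets within the same mid-afternoon window on two days, rechecking the gradient between flies.

Evidence for this timing is limited and concerns wild-type flies, and underfed ones might walk more slowly. She should first compare readings at 3, 10 and 20 minutes on each diet, with about a dozen flies per duration, and wait longer only if the drift matters beside the expected diet effect.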